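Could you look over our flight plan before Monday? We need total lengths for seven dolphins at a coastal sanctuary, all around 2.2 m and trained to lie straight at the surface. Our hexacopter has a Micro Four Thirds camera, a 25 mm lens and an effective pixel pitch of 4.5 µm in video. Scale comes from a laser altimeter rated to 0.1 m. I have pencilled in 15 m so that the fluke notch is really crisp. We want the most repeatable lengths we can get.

Start at 45 m instead, if your permit allows. You can expect roughly a half to a third of the scatter, with similar mean accuracy.

Any percentage error in height becomes the same percentage error in length. Tilt and bad returns from water can make your altimeter's effective error 0.3–0.4 m. That exceeds 2% at 15 m, far more than you lose by marking a softer fluke notch. This estimate is inferred from limited evidence, so check it on Monday.

Calibrate the lens, then film a floating target of known length in separate hovers at several heights. Smooth spurious laser readings, and correct for tilt if the unit is fixed to the airframe. Mark images repeatedly to find the marking error k in pixels.

Fit the relative standard deviation at each height H to CV² = (s/H)² + (kpH/(fL))² + c², estimating height error s and constant scatter c. Enter pixel pitch p, focal length f and length L in metres. Fly near √(Lfs/(kp)) within your tested range, which is 46 m if s = 0.35 and k = 2. Confirm bias, spread and landmark visibility on fresh flights.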